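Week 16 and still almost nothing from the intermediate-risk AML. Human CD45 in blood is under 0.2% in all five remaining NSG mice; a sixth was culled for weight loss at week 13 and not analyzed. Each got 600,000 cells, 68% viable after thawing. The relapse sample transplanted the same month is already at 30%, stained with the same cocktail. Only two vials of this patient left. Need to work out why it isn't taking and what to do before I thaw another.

Most likely this is a slow engrafter, as is common in intermediate-risk AML, and blood can miss marrow disease. I'll hold both vials and check in this order.

1. I'll aspirate marrow from two or three mice for human CD45, CD33 and CD3. If there's AML, I'll wait until weeks 24 to 36, then bank and passage it.
2. If T cells dominate, the week 13 loss may have been GVHD, and I'll need OKT3 or CD3 depletion. Any further culls get analyzed.
3. If marrow is empty now and at week 24, I'll suspect dose (possibly only 400,000 live cells) or missing human cytokines.

For a retry, I'll thaw one vial with DNase and inject 1 to 2 million live, OKT3-treated cells intravenously into conditioned NSGS mice. If I go intrafemoral, I'll deplete CD3 first, since OKT3-coated T cells may survive in bone and cause GVHD before a weak graft takes. That may not hold in every lab, so I'll check blood CD3 monthly. The fallback is MISTRG mice or humanized ossicles, also seeded intravenously.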